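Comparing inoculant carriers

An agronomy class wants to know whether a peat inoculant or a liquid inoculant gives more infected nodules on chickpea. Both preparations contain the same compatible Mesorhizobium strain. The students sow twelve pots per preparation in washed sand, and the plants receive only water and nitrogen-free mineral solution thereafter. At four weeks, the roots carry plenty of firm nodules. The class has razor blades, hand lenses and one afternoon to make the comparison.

Nodules are ordinarily halved and scored as infected if pink, a practice that can mislead when chickpeas have been given cytokinin. A hormone such as benzylaminopurine can induce pseudonodules that develop pink centres and peripheral vascular bundles with no rhizobia inside. In that setting, even pink structures must be sectioned, stained and examined for infected cells.

These plants received only inoculant, water and minerals. There was no cytokinin treatment to induce such structures, so the ordinary colour score is appropriate.

The students should wash each root system, count its nodules and cut each through the middle. They should record pink or red interiors as infected and list white, green and decayed nodules separately, since young or ageing nodules may contain rhizobia without being pink. They can then compare pink nodules per plant between carriers, treating each pot as a replicate. Stained sections are unnecessary for this comparison. The result describes nodulation, and any claim about the amount of nitrogen fixed would require a separate measurement.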